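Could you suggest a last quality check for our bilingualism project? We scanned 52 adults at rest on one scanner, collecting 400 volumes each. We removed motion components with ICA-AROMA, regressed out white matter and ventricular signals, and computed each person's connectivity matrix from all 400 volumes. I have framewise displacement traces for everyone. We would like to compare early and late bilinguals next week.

Most people would start by correlating each connection with mean framewise displacement across participants, and that is right here. It becomes insufficient after scrubbing, when people lose different numbers of frames and the mean omits their worst movements. Your matrices use all 400 volumes, so there is no data loss to test. Compute those correlations, repeat with displacement permuted across participants, and aim for over 95% shared area between the observed and null densities. If you reach that, proceed with the language comparison. Otherwise, adjust the denoising and check again.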